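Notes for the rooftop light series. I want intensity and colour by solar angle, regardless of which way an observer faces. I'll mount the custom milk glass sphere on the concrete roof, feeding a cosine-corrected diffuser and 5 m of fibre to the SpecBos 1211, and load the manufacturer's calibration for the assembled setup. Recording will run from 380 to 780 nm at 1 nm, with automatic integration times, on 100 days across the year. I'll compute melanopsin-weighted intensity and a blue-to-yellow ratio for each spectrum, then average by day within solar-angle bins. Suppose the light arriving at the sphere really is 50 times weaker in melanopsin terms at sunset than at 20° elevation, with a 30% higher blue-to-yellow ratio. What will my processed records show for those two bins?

A photon reaching the sphere scatters through the milk glass, crosses the diffuser and travels down the fibre almost instantly. It may be lost, probably more readily if it is blue, but survivors keep their wavelength. Such losses could dim and tint the spectrum, but the calibration covers the assembled setup. Any fixed residual error also largely cancels between bins. Erasing the colour shift would require the relative blue response to fall by about 23% specifically at sunset. The light does change direction, but a diffusing sphere is designed to minimize that dependence, so an error this large is unlikely.

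The only wait occurs at the detector, where charge accumulates while the sky changes. Sunset typically still supplies roughly hundreds of lux, so exposures should last seconds or less, while the light fades over minutes. Each spectrum therefore represents its assigned solar angle, with signal comfortably above dark noise. Automatic integration prevents saturation at 20°, and the calibrated output accounts for exposure time.

The processed records should show the real difference: melanopsin-weighted intensity at sunset will be about 2% of that at 20°, or 1.7 log units lower, and the blue-to-yellow ratio will be about 1.3 times as high. Individual days will scatter around these values with the weather.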